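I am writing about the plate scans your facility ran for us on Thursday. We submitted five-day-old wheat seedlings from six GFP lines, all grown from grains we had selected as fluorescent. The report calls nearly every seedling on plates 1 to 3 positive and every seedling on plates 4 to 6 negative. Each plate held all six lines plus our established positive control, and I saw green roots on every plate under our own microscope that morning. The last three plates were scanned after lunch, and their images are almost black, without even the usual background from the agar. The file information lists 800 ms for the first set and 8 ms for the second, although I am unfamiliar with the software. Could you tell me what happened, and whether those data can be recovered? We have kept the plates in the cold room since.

From the settings you quote, plates 4 to 6 were scanned at one hundredth of the exposure used for plates 1 to 3, and their negative calls are invalid. That explains the missing agar background and why your positive control was also called negative. I am sorry, as that control failure should have stopped the report going out. The exposure may have been mistyped or reset after the break, but those values alone cannot tell us which.

The images are unlikely to be recoverable. We can check the raw files, but at 8 ms most of the signal will be lost in camera noise, and brightening them would not give trustworthy calls. Plates 1 to 3 are unaffected by this error, and their results fit your grain selection.

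The best remedy is to rescan in the next day or two. GFP usually persists well for several days in the cold, so please keep the plates sealed and dark, and bring all six so that they can be compared directly. We should let them warm for about an hour to clear condensation, confirm the positive control at 800 ms, and scan everything with identical settings before correcting the report. A wild-type seedling, if you have one, would help set the autofluorescence threshold.

If the controls have faded, or you need intensities at exactly five days, a fresh sowing would be necessary.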